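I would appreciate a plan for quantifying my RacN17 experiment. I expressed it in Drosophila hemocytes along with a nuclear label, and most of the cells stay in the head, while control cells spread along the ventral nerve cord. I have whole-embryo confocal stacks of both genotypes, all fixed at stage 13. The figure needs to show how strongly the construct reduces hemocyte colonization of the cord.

Count the hemocytes on each cord segment, and divide the cord total by the count for the whole embryo. Compare that fraction between genotypes, scoring blind and treating each embryo as one replicate. Report the difference with its confidence interval.

RacN17 causes trouble when it stands in for hemocyte loss in condensation measurements, since continued collagen IV secretion in the head appears to damage the embryo. You are measuring cell position at stage 13, before condensation starts. Failed migration is the very effect you want, so use your stacks as planned.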